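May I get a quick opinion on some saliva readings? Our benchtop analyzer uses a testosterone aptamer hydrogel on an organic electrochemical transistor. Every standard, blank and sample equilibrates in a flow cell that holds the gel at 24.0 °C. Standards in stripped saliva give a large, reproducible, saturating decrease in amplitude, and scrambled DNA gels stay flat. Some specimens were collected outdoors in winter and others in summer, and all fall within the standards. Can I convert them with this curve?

Yes, go ahead. Aptamer signals can fade or switch direction when the gel's temperature changes, probably through altered refolding, which matters if you calibrate at one temperature and measure at another. Your flow cell keeps everything at 24.0 °C, where the standards already demonstrate a strong response and its direction. The weather at collection never reaches the gel, so a temperature screen would add nothing here. Subtract the blank, fit R = Rmax·c/(KD + c), and read each specimen from the curve, with a larger decrease meaning more testosterone.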